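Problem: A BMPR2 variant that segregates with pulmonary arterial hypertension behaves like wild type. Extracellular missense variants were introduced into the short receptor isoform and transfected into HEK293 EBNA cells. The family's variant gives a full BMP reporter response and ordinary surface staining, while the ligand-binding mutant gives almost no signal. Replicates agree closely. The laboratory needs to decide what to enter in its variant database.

Retest in endothelial cells and an unrelated non-production line, such as HepG2, before entering "normal". Production cells can conceal a defect in both signalling and surface assays, perhaps by folding marginal receptors unusually well. Your binding mutant cannot expose this, because it should fail in any host.

1. In each new host, include wild type, empty vector, benign variants, the binding mutant and, if available, a mild folding mutant. A host in which that last control looks healthy cannot support normal calls.
2. Titrate DNA below saturation, serum-starve and include unstimulated wells, since the short isoform signals without added ligand.
3. Correct for transfection efficiency and compute (variant − empty vector)/(wild type − empty vector), taking thresholds from each host's controls.
4. Enter "functionally normal" for two passes and "damaging" for two failures, regardless of the EBNA result. Anything else is host-dependent or indeterminate.

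Evidence for this masking is sparse, and the folding explanation is untested. To check it, match constructs, readout and timing across all three lines, then compare surface-to-total receptor ratios and glycan maturation.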